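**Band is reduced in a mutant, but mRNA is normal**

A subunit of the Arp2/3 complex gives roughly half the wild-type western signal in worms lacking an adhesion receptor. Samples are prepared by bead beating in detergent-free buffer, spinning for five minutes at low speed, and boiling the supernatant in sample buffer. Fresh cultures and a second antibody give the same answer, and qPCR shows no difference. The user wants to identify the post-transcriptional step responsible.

**Cause:** This pattern can arise when more of the protein sediments with the mutant's debris. Without detergent, even 1,000 rpm can bring down membranes and attached cytoskeleton, enough to mimic a twofold loss. Replicates repeat the bias, and tubulin normalization leaves it in place.

**Remedy:**

1. Measure the total first. Boil about 100 adults in 60 µl of SDS lysis and sample buffer, and load about 25 worms' worth without clearing.
2. Homogenize matched animals as before, save some input, and spin immediately, recording the g-force.
3. Resuspend the pellet to the supernatant's volume. Boil both in sample buffer and load equal volumes.
4. Check that the pellet (P) and supernatant (S) signals add up to roughly the equivalent input. Calculate p = P/(P + S) for each strain.

**Interpretation:** A higher p with an undiminished total indicates redistribution, whereas a lower total with unchanged p indicates loss. Both can occur together. Pursue translation or degradation only if the total drops.

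Evidence on the typical size of this bias is thin, so measure p in independent preparations and confirm comparable homogenization.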